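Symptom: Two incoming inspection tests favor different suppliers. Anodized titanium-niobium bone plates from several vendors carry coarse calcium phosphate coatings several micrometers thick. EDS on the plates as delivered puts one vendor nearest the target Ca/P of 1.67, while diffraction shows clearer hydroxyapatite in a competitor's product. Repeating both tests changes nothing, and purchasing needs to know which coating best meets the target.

Likely cause: Measuring a rough coating from above can raise Ca/P by up to around 0.5 relative to a section. The shift varies by coating and can reorder suppliers.

Remedy: Cross-section and polish plates from every vendor. Collect at least three EDS line profiles each at 12 kV. Average calcium and phosphorus atomic percentages across the outer 2 µm, avoiding mounting resin, cavities and underlying oxide, and divide calcium by phosphorus.

Verification: The approach is unproven on this alloy, so check that agreement with diffraction improves. Keep both readings, because wet polishing may leach calcium salts.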